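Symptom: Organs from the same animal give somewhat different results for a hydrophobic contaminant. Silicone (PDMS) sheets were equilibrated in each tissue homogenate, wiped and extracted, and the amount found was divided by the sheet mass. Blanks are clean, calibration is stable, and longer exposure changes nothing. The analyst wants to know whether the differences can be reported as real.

Absorbed lipid adds contaminant to each extract, and uptake can differ twofold or more between organs. Fat content does not predict it: expect about 0.3% weight gain in brain but 0.6% in the leaner kidney. These values rest on limited evidence, so measure your own.

Weigh every sheet on a microbalance before exposure and after wiping, rinsing and drying. Divide its apparent concentration by (1 + Kf), where f is its own fractional gain and K is the compound's lipid/PDMS partition coefficient (roughly 23 if unknown). Then see which differences remain.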